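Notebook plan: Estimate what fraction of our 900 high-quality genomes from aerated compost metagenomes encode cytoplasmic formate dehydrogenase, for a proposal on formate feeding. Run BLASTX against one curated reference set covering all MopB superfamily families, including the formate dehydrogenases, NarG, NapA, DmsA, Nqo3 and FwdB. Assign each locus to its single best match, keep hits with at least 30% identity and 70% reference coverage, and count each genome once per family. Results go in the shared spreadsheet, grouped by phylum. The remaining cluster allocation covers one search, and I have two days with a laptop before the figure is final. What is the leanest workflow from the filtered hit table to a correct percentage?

We start with a locus on a contig, and it first has to appear in the output. Long contigs can carry several MopB genes, but with a small reference set and hits retained per locus, that is manageable. BLASTX can also align across a selenocysteine codon that a gene caller might treat as a stop. The coverage filter will discard some broken genes, though in high-quality genomes that should be a modest loss.

Next our locus takes the name of its best match. Including NarG, NapA and the others gives obvious relatives somewhere else to go. But a protein from an uncharacterized branch still has to land somewhere, and 30% identity over most of its length can reflect little more than the shared fold. Cytoplasmic formate dehydrogenases resemble assimilatory nitrate reductases and various oxidoreductases of unknown function, and some share their iron-sulfur region with Nqo3. Compost is likely to contain diversity that our references represent poorly.

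Then we collapse to genomes, where one wrong assignment is enough to make a positive. Counting once handles paralogs but preserves that error. Raising the identity cutoff would also throw away real, divergent enzymes, and score margins cannot reveal a missing reference. We need to see whether candidates fall inside the cytoplasmic formate dehydrogenase clades or merely beside them.

Fortunately, that takes no second search. We already have the coordinates, and aligning perhaps a few thousand proteins and building an approximate tree takes hours on a laptop. The same alignment shows the catalytic residues.

We'll translate the candidate formate dehydrogenase loci, align them with the full reference set in MAFFT, and run FastTree. We'll keep those within supported cytoplasmic formate dehydrogenase clades that retain the catalytic cysteine or selenocysteine, then divide unique positive genomes by 900. Best-hit overcounting is a real risk of unknown size, and this should give a reasonably reliable estimate of genetic potential.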